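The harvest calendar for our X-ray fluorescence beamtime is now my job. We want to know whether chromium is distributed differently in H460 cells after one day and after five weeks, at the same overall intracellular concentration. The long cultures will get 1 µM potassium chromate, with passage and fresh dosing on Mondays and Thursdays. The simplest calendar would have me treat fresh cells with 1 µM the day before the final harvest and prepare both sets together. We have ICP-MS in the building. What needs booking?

That calendar assumes that the same medium gives the same internal level. In A549 cells it doesn't. Passaged and redosed twice weekly at 1 µM, they hold about a third of their 24-hour chromium at harvests from week one to week five. H460 might behave differently, so I shouldn't borrow that factor, but a gap of that size would spoil our comparison. I need a pilot ahead of the five-week run.

First, I'll keep H460 cells on the planned schedule for two weeks and harvest on days 7 and 14, at the same interval after feeding as the imaging samples. Alongside, I'll run untreated controls and a 24-hour exposure at 1 µM.

Second, I'll wash each sample, record cell number and mean cell volume, and measure chromium by ICP-MS. Intracellular concentration = chromium amount / (cell number × mean cell volume). The two weekly values will show whether the level is settling, and I'll keep sampling if it is still moving.

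Third, if the long cultures come out lower, I'll calculate a candidate one-day dose as 1 µM × chronic level / acute level. A threefold gap would suggest about 0.35 µM. If the levels agree, 1 µM can stay.

Fourth, I'll test any reduced dose, since the calculation is only as good as its assumption of proportional uptake. Around 0.35 µM, that means 24-hour exposures at 0.1, 0.2, 0.35, 0.5 and 1 µM under comparable culture conditions. I'll interpolate the dose at which measured chromium meets the chronic level.

Finally, I'll start the five-week cultures, give the short set its chosen dose the day before harvest, and save a parallel pellet from each to confirm the match.

Allowing two weeks for the dose series and analysis, I'm booking the pilot to start nine weeks before we prepare the imaging samples.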